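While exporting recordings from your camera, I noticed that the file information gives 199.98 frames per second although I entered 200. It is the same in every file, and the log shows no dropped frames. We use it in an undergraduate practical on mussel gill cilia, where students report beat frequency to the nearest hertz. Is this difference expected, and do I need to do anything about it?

Yes, this is expected, and you don't need to do anything. The camera times its frames in whole steps of an internal clock, so it uses the closest available rate to the one you enter and records that value in the file.

The difference is only 0.01%. A true beat frequency of 20 Hz would come out as 20.002 Hz, far too small a change to matter when reporting to the nearest hertz. Your students can use 200 frames per second in their calculations.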